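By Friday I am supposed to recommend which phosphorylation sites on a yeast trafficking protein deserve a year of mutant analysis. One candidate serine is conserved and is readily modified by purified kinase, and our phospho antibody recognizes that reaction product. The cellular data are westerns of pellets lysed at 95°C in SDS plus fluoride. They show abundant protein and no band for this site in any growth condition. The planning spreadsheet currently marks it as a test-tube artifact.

A quick recommendation would discard this serine as unused in cells, which these blots cannot establish. Every growth condition shared one extraction, and lysing cells in hot SDS can remove a phospho signal without removing the protein, even with fluoride present. The kinase reaction bypassed lysis, so it offers no reassurance.

Before ranking anything, I need one culture harvested cold into two snap-frozen pellets. I will repeat the existing lysis on the first and bead-beat the second in chilled Triton buffer with fluoride, EDTA, and protease inhibitors. That lysate goes into loading buffer, with one aliquot left unheated and another held at 95°C for five minutes. Three neighboring lanes of roughly 50 µg will let me compare phospho signal relative to total.

The site stays on the shortlist if bead lysis reveals a band that phosphatase removes, pending confirmation with an alanine mutant. If all three lanes are empty, I will mark it unresolved until we have tried a pre-lysis spike and enrichment.

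The precedent covers only one site and antibody, so I cannot predict a rescue. Still, one gel is cheap beside a misdirected year.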